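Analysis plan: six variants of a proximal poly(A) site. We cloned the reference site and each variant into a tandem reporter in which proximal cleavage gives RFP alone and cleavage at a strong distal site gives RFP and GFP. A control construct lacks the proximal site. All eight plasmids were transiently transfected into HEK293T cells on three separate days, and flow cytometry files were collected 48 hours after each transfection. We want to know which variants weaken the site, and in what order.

**Suitability of the data.** Transient delivery becomes a concern when poly(A)-site choice is compared between cell lines. A plasmid can make different lines look alike even while it responds properly to site strength, and integrating it with piggyBac can recover the difference. Here every construct was measured in HEK293T cells, so there is no difference between lines to be hidden. Transient transfection is adequate for ranking these sites, and we will analyse the existing files.

**Steps.**

1. We will gate live single cells and apply compensation from single-colour controls. Untransfected cells will set the RFP-positive threshold. We will not gate on GFP, because that would discard the cells with the most proximal cleavage.
2. We will confirm that GFP is measurable above background for each construct. Any constructs at background will be reported as too strong to rank against one another.
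3. For each sample, we will calculate log2(RFP/GFP) in every RFP-positive cell and take the median.
4. We will subtract the same day's median for the control lacking the proximal site. A higher score means more proximal usage.
5. We will calculate each variant's effect as its score minus that day's reference score. A negative effect indicates a weaker site, and an effect of −1 means that the RFP/GFP ratio has halved.
6. We will treat the three transfection days as the replicates. Scores will be fitted with construct and day as factors, and variants will be compared with the reference using Dunnett's test.

**Reporting.** We will order the variants by mean effect and show all three replicate values with confidence intervals. Where neighbouring variants differ by little relative to the replicate scatter, their order will be described as unresolved. The conclusions will concern relative site strength in HEK293T cells.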